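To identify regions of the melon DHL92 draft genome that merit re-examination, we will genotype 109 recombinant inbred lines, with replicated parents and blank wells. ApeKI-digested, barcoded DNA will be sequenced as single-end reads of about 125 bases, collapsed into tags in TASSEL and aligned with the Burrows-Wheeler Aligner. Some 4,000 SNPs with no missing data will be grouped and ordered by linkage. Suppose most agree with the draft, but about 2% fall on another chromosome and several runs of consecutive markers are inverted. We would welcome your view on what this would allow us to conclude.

The natural reading is that the draft is largely sound and that the discordant regions are candidates for misplaced or misoriented sequence.

Could the aligner have produced the disagreements itself? A short tag from a repeat or paralogue can be assigned to the wrong copy, and this may explain some of the roughly 80 markers on unexpected chromosomes, particularly isolated ones. However, such errors act on individual tags. They would hardly place several independent, consecutive markers in neatly reversed order, or send a run of neighbours to the same place in another linkage group. The linkage order comes from segregation in the 109 lines, with complete genotypes, so it provides evidence independent of the assembly coordinates.

The intended conclusion therefore holds. You could report broad agreement with DHL92 and nominate the discordant regions for re-examination, giving priority to reassigned blocks and inverted runs supported by several recombinants, and least weight to lone markers. That shortlist meets your aim, and the re-examination would establish which are assembly errors and which are real differences between melon lines.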